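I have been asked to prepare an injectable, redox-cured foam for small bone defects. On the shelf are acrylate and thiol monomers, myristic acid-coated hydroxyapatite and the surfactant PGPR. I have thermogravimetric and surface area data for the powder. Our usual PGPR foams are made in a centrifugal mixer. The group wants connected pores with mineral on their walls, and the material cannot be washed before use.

Without washing I must keep PGPR low, which makes its timing my main decision. If I premix it, it may change the particles' wettability and prevent a stable emulsion. If I add it last, too little may cross the particle shells to open the pores. I will add it just before the final water, when most particles should be anchored and new interface is still to come.

1. I need an oil phase of about 6–7 cP and sieved particles near 50 nm. Coating coverage equals fractional mass loss at 200–600 °C divided by (acid molar mass × specific surface area). I want 17–38 µmol/m².
2. I will disperse initiator and 8.5 wt% particles in the monomers, without PGPR, at 2,500 rpm for 2.5 minutes in the centrifugal mixer.
3. I will dilute PGPR, at 2.5 wt% of monomer, with an equal mass of thiol deducted from the total.
4. I will measure 1% w/v calcium chloride, which limits Ostwald ripening, to about 68% of total volume and split it three ways.
5. I will hand-shake the first two portions in, one at a time, in 25-second bursts. Our usual mixer may not emulsify this system.
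6. Only then will I add the diluted PGPR.
7. I will add the third portion, shake until uniform, and cure.

A good-looking emulsion can cure closed, so I need electron micrographs of fractured foam, along with alizarin red staining for mineral and cell tests on unextracted pieces. If windows are scarce, I will adjust one stabilizer at a time. Extra PGPR opens pores but shrinks them and costs a little viability, while fewer particles open them at the expense of attachment.

The evidence is qualitative, other labs' experience is mixed, and cell infiltration is unproven. I will run early and final additions at the same dose alongside before trusting this order.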